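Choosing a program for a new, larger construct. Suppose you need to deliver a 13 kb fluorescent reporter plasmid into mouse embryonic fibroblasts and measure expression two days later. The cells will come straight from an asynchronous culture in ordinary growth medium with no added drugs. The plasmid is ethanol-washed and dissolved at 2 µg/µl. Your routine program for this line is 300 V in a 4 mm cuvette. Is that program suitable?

Yes, the routine program is suitable.

The case to watch for is a culture held overnight in nocodazole before it receives a large plasmid. In one line of these fibroblasts, and perhaps others, 300 V then kills the majority, while 250 V leaves over 80% alive after a 15-hour exposure. Not every lab sees the same effect, so anyone pretreating should start at about 83% of their normal voltage, compare it with the full setting, and keep whichever gives more live transfected cells.

Your cells come directly from drug-free medium. Most untreated cells tolerate 300 V when the DNA is concentrated and ethanol-washed, as yours is. The size of the construct gives you no reason on its own to change the setting.

1. Warm the growth medium and prepare the plates before harvesting, so that the cells do not wait in the cuvette.
2. Detach the cells while they are still growing actively, wash them, and count the live ones.
3. Suspend your customary number of cells in 250 µl of Opti-MEM with GlutaMAX for each sample.
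4. Add 10 µl of the plasmid stock, which supplies 20 µg, and mix gently.
5. Transfer the suspension to a 4 mm cuvette without making bubbles, and dry the outside.
6. Run the routine 300 V program with its normal pulse length and number.
7. Move the cells promptly into the warm medium. Plate an equal number of unpulsed cells as your normal reference for survival and background fluorescence.
8. Inspect the plates the next morning, and replace the medium to clear debris.
9. At two days, measure reporter fluorescence in live cells, setting the positive gate with the unpulsed sample.

This experiment needs no separate voltage comparison. Go ahead at 300 V.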